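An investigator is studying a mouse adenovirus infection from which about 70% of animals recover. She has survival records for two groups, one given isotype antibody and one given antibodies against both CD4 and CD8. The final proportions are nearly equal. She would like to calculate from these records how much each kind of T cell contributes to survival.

No animal lacked just one subset, so neither contribution can be calculated. Let control survival be S0. Removing CD4 cells gives S4 = S0 + a, removing CD8 cells gives S8 = S0 + b, and removing both gives SB = S0 + a + b + I, where I is the interaction.

Her records estimate only a + b + I. If each subset limits damage by the other, a and b can be strongly negative while a positive I cancels them. Doubly depleted mice then outlive both singly depleted groups.

Four unknowns require four concurrent groups. Substitution gives I = SB − S4 − S8 + S0. Each independent proportion has variance S(1−S)/n, so the standard error is approximately √[ΣS(1−S)/n]. Size the groups to detect a and b, and test each depletion against control by log-rank at 0.05/3.

The algebra permits reversal, but many models lack it, so she must check hers. Survival also says nothing about lingering illness. She needs daily weights and tissue virus at about three weeks, with depletion maintained, before dismissing T cells.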